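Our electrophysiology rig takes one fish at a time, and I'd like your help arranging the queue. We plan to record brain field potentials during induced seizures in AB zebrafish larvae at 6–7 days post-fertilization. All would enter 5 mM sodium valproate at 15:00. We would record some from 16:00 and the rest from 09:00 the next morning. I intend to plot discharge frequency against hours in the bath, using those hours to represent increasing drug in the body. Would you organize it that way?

I would replace hours with measured drug levels, because your axis risks running backward. For this strain, age and bath, whole-body valproate is a few percent of the bath concentration after 1 hour and roughly two-thirds below that after 18. Using electrodes doesn't remove the problem. There is disagreement between labs about the time course, so confirm it under your conditions.

1. Define a 1-hour group and an 18-hour group. Dose small batches at staggered times so that each fish reaches the rig on schedule, and alternate the groups within one day. This also balances age and time of day.
2. Hold the dishes in a dark incubator at 28.5 °C, with drug-free siblings for each duration.
3. Record discharges after both soaks. Include fish given valproate without seizure induction, so that you can see changes in baseline activity. Overnight treatment reduces normal movement in these larvae.
4. For each duration, set aside three pools of six siblings, harvested at the same age. If mounting involves time out of the drug, give these siblings the same interval.
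5. Rinse them in 1% bovine serum albumin for 15 seconds and follow with a thorough, standardized wash. Do the same to larvae that have only been dipped in the bath.
6. Have valproate quantified by liquid chromatography–tandem mass spectrometry against standards in larval extract. Send the final baths too, and note their pH and the health of the fish.

Substantial drug in the dipped sample means that you should strengthen the wash and repeat. For an unstable bath or unhealthy fish, repeat with buffered or renewed medium, or a lower dose.

Plot each group's discharge frequency against its measured whole-body level, and label the axis that way, since you won't have measured the brain separately. For later recordings that need the higher level, keep overnight dosing if the level holds or rises, and dose each fish an hour before its slot if it falls.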